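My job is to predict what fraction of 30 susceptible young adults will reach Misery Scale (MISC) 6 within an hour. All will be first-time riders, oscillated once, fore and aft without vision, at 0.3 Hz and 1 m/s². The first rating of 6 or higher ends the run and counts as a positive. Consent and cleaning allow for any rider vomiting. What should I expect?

Habituation to the sled is no issue, since nobody has ridden it before. I do notice a cutoff on a graded scale, and later grades can arrive much faster than earlier ones. Mild nausea, at 6, turns into retching or vomiting within 30 seconds in roughly a quarter of people tested repeatedly, for reasons unknown.

To spoil my prediction, though, that jump would have to change someone's classification. A rider who stops at 6 and one who races on to 10 each count once, and vomiting is already provided for. The missing margin after nausea cannot alter this fraction. I'll predict about two thirds, or roughly 20 riders, and count threshold crossings as planned.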